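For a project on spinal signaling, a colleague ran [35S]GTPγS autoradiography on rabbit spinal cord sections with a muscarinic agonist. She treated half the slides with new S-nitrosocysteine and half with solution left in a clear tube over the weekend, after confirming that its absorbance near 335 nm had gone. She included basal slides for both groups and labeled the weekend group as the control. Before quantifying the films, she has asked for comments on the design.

Test the weekend solution against untreated and pH-matched vehicle sections before interpreting any difference. Use several receptors, including one that fresh donor barely affects, such as adenosine A1. If responses fail across the panel, this solution cannot serve as a control.

The absorbance reading confirms donor loss but says nothing about what remains. After two days in light and air, S-nitrosocysteine can leave rat brain sections with almost no stimulated binding, while fresh material strengthens muscarinic signaling. The present films therefore cannot distinguish enhancement by the new solution from inhibition by the old one. That behavior is described only qualitatively, and rabbit cord needs its own check.

Keep the separate basal slides in the repeat. For each treatment, divide agonist-minus-basal binding by the same difference in untreated tissue and multiply by 100.

Base the mechanistic claim on reversal by 1 mM dithiothreitol during labeling and on agreement with fresh S-nitrosoglutathione. If nitroprusside and 8-bromo-cGMP also fail to mimic the effect, S-nitrosylation is supported, though S-thiolation is not ruled out.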